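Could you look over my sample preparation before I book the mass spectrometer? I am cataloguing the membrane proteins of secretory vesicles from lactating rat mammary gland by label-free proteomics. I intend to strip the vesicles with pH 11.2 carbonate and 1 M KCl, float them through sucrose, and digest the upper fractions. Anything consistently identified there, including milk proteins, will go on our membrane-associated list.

Change the extraction first. Carbonate leaves some luminal protein in casein-filled vesicles, even with high salt, and part of it floats. The spectrometer cannot distinguish this residue from bound protein.

Instead, open the vesicles and dissociate their micelles for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. Pellet, wash and float the membranes, removing detergent before analysis. This buffer's advantage rests on qualitative blots, so first confirm that calnexin floats while β-casein and soluble protein disulfide isomerase are cleared.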